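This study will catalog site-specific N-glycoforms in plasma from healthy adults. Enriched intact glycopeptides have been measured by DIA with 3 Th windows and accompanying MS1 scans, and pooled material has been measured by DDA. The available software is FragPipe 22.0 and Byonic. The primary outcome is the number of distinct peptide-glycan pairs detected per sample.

Narrow isolation windows mostly fragment one glycopeptide at a time, while MS1 records its mass and charge. We will therefore search the DIA spectra directly in Byonic using MS1-derived precursors, at a 1% peptide false discovery rate, and verify key glycans manually. FragPipe's default glyco-N-DIA library omits glycans lacking UniMod identifiers, potentially almost half of identifications, however many runs or compositions are added. DIA-Umpire should reach only about a quarter of Byonic's depth, and MSFragger reading DIA as DDA far less. Because supporting evidence is limited, we will confirm this ordering on one file.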